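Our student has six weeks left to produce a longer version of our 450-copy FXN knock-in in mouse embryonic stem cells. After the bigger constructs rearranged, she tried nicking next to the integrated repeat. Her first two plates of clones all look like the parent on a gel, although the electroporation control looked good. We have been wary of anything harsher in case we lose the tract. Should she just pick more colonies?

She should change the enzyme first. Nicks can fail to expand FXN even when delivery is good, so extra picking may achieve nothing. A double-strand break beside this repeat is less destructive than you fear. Around nine clones in ten should keep their length, while a few percent gain one or two hundred copies or slightly more.

Have her assemble 120 pmol of wild-type Cas9 with 230 pmol of a single guide directed at unique sequence roughly 15 bp from the repeat. She should electroporate this into two million cells, seed them on feeders, and transfer them to gelatin two days later. Neither template nor drug is required.

Ten days after electroporation, she should pick three 96-well plates, plus untreated subclones. Larger PCR bands are candidates, whereas absent bands may reflect lost primer sites. Candidates need long-read confirmation and sequencing of both flanks, where small indels are likely. Edited siblings without expansions will control for those.

Not every lab sees this effect, and the rate is uncertain, so she should score one plate early and adjust.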